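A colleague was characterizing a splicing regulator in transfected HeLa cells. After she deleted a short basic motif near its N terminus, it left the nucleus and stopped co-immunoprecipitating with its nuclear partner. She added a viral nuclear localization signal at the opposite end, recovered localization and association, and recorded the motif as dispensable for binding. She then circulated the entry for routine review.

Such recovery can come from restored import alone or, in principle, from one basic motif replacing another in binding, even at the opposite end. Her entry should say "unresolved." Assuming a classical monopartite signal, she should omit the added one and mutate only the third residue of the native four-residue core, which importin usually tolerates. Alanine and milder variants should be imaged, then precipitated alongside wild type and the deletion. A variant that stays nuclear but loses association implicates the motif beyond import. Preserved association would show only that those substitutions are tolerated.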